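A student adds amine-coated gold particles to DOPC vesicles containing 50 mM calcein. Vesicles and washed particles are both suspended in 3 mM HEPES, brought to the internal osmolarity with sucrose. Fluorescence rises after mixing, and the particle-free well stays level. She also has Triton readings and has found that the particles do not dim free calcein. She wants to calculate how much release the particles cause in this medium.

Subtract the particle-free reading and scale to the Triton signal, as usual. The formula follows from how the light is produced.

Concentrated calcein inside vesicles largely quenches itself. Its residual glow, together with any spontaneously escaped dye, gives Fblank. Complete lysis dilutes all the dye and gives FTriton. If particles free a fraction x of the dye that would otherwise remain trapped, and the diluted dye responds linearly, then F = Fblank + x(FTriton − Fblank). Rearranging gives percentage release as 100 × (F − Fblank)/(FTriton − Fblank). Use sample and blank readings from the same time point.

Assigning x to particles alone becomes doubtful when NaCl supplies the osmotic balance. Citrate-stabilised gold, for example, can cause leakage with salt that neither causes separately. A blank lacks that joint contribution, so subtraction leaves it in x, and a repeat with a non-ionic osmolyte is needed.

Here sucrose already supplies the balance, leaving no added NaCl to replace. She can report x as release caused by her particles in buffered sucrose.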